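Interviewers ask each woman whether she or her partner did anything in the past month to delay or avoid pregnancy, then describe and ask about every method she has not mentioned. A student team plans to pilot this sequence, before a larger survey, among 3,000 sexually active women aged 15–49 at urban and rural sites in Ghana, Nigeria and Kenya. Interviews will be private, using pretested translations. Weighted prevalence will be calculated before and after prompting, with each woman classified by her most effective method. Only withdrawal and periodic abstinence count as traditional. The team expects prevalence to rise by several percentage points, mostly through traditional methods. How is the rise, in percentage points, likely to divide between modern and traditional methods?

Your expectation requires that women overlook traditional methods, that they rarely overlook modern ones, and that the recovered reports change their classification.

The first is plausible, since withdrawal and periodic abstinence may not register as doing something to avoid pregnancy. Privacy and pretested translations should reduce concealment and misunderstanding, but they cannot ensure that an open question brings every method to mind.

The second is much weaker. "Modern" suggests pills, injections and implants, but it also covers condoms, emergency contraception, lactational amenorrhoea and usually the Standard Days Method. A woman may think of condoms as infection protection, omit a single emergency pill, or not regard breastfeeding as a method. Even an implant inserted two years ago may not feel like something she did in the past month. You prompt for all of these, while only two methods can add to the traditional count. Where modern users considerably outnumber traditional users, as I would expect in your pooled sample, a lower omission rate can still supply more women. For illustration, missing 12% of a modern prevalence of 40% loses about five points, whereas missing 30% of a traditional prevalence of 10% loses three.

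Your classification then pushes in the same direction. A condom user who adds withdrawal changes nothing, and an apparent non-user who acknowledges both counts as modern. A withdrawal user who adds emergency contraception actually leaves the traditional category. Many new traditional reports could therefore produce little net gain.

Results differ between studies on whether prompting adds much modern use. The balance will depend on your sites and weights, and traditional use may well grow more relative to its starting level. In percentage points, however, I would expect modern methods to supply at least half of the rise, with roughly 60% modern and 40% traditional as a tentative estimate. A five-point rise would then divide into about three modern and two traditional.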